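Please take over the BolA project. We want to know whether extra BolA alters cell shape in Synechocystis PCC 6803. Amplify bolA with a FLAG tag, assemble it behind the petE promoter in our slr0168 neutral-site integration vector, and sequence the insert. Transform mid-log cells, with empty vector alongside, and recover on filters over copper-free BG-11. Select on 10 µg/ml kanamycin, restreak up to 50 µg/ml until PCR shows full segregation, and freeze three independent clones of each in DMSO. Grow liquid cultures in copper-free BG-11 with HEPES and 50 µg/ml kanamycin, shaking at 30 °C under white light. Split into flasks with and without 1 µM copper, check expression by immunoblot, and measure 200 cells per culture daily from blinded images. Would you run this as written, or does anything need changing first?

Adding copper changes more than BolA expression in Synechocystis. It also switches electron transport from cytochrome c6 to plastocyanin and supplies cytochrome oxidase, either of which could influence growth and cell size. A comparison of induced and uninduced BolA cells alone would therefore be ambiguous. However, the empty-vector clones undergo the same split, so the effect of copper itself is measured in the same background. The 1 µM dose is roughly three times that in standard BG-11 and is normally tolerated, while cytochrome c6 sustains growth without copper.

Kanamycin and disruption of the integration site could also affect morphology, but both strains carry the same resistance cassette at slr0168 and receive the same selection. Full segregation removes the concern that the many chromosome copies carry different proportions of the insert. A secondary mutation would be unlikely to produce the same copper-dependent change in three independent clones, and recovery without copper limits selection against BolA expression.

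The petE promoter can leak, particularly when water or glassware contributes trace copper. This could narrow the contrast between flasks, but the immunoblot would reveal it, and the empty vector still provides a baseline without extra BolA. The native gene remains intact, so tagged protein represents an additional source. A FLAG tag could impair function, which would limit the strength of a negative result, but it is small and nothing stated suggests interference.

Finally, cells elongate and constrict as they divide, and cultures shade themselves as they thicken. Daily imaging alongside matched controls should help distinguish a persistent shape change from ordinary culture ageing. An effect arising through altered division would still answer the question asked.

The plausible risks are either covered by the controls or visible in the planned checks, so the work should go ahead as written. A shape change that follows BolA expression across clones and exceeds any copper response in the empty-vector strain could be attributed to extra BolA with reasonably high confidence.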